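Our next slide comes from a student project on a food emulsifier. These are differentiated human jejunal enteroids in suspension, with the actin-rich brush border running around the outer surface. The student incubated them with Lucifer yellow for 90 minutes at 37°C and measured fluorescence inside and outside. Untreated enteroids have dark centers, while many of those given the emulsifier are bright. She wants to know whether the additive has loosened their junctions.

Calling the bright ones healthy would hide real damage here. That interpretation belongs to basal-out enteroids, whose apical pumps, probably BCRP, can drive this dye into a sealed lumen. But look at the brush border. It faces outward, so these cells pump toward the bath, and dye inside has leaked in. Score exclusion normally: divide inside by outside intensity, and count enteroids above a threshold separating untreated from EDTA controls. Labs have had mixed results with this dye, so confirm that your own dark controls fill after EDTA.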